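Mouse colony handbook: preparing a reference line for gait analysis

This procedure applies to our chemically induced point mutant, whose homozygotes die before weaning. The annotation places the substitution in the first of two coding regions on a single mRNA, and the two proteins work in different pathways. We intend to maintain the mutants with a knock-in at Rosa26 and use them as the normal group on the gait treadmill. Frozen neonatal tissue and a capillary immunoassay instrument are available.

The detail that matters is that one mRNA carries both coding regions. A substitution that changes its stability or translation can lower both proteins, however unrelated their jobs. Replacing only the mutated one may produce surviving mice that still lack enough of the other.

1. Put both coding regions, intact and in their natural arrangement, into the knock-in. This choice matters most. Deleting or inactivating the second assumes that the mutant chromosome expresses it normally, which neither sequencing nor survival can establish.
2. Choose a promoter already shown to rescue, if there is one. Any other, including the native promoter, needs validation because it may supply too little protein.
3. Measure the second protein in several wild-type, mutant and rescued pups of the same age. Sample before the mutants decline, so that all groups can be compared.
4. Divide its peak area by the loading-control area, then by the mean wild-type ratio. This corrects for input and makes 1 the normal level. If a single-gene line is available, include it. A low value there that recovers with both genes indicates that the allele affects both.
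5. Examine every pup for features associated with loss of the second protein before making exclusions. Removing abnormal animals first makes partial rescue look complete.
6. Compare treadmill performance with background-matched wild type. Walking normally may require more protein than staying alive, and a weak reference masks impairment in test animals.
7. Compare otherwise wild-type mice carrying zero, one and two knock-in copies, with matched Rosa26 controls. This reveals whether extra protein causes harm.

The evidence for this precaution comes from one fly allele, with the mechanism unresolved, so steps 3 to 6 must settle the matter for our mice. A single-gene knock-in is acceptable if the second protein proves unaffected, or if partial deficiency is the aim.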